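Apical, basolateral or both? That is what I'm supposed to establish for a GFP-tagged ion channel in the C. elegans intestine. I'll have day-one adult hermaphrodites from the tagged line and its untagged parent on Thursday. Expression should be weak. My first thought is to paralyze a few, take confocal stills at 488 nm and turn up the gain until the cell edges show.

Each image will sum GFP and the gut's own fluorescence, and gain amplifies both. In worms of this stage, brief fixation in 95°C water removes most visible gut background at 488 nm. Some fusions withstand it and others fade or scatter, so I can't vouch for my channel yet.

I'll image both lines live and fixed, with identical acquisition and display settings, reading background from the parent and channel pattern away from granules. If the channel scatters, I'll stay live. If it holds while background falls, I'll score fixed worms.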